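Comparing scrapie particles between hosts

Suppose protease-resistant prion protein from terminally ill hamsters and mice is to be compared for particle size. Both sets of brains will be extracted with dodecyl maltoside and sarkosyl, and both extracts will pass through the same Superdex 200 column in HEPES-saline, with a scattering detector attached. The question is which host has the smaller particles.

Elution order cannot settle this. In detergent-free eluent, a strain from each host is known to emerge late despite being large, the hamster strain near albumin and the mouse strain somewhat earlier. Micelles can also dominate scattering near albumin, so include a detergent-only injection.

Late-disease particles are mostly hundreds of kilodaltons to megadaltons, but estimates depend on the laboratory, and each preparation needs checking. Run both loads and both column peaks on velocity gradients with size standards. Compare the hosts by sedimentation, expressing sizes as bounds that depend on shape and density.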